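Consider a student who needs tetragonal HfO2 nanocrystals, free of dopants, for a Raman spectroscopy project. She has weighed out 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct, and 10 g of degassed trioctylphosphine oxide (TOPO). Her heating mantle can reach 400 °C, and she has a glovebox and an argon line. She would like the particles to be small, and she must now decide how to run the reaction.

The solvent must be fully hot before it meets the precursors. Loading everything together and climbing slowly to 340 °C produces monoclinic rods, most likely because nucleation begins at intermediate temperatures that favor elongation. She should instead blend the two solids in the glovebox, heat the TOPO by itself under argon, and add the blend in one portion with vigorous stirring. This requires an argon counterflow, a shield and a hood. Addition at either 340 or 390 °C yields tetragonal dots, but the hotter setting makes them a little smaller, so it suits her purpose.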